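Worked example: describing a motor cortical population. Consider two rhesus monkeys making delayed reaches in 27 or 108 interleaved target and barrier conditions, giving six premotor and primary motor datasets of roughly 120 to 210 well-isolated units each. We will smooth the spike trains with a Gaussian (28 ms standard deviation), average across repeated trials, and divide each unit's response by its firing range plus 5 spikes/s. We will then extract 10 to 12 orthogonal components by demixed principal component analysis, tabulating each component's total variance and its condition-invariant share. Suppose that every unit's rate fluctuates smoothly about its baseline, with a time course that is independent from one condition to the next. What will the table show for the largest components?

Start with one unit's fluctuations. The condition-invariant part is whatever survives averaging across conditions, and with independent time courses of similar size, that is about 1/27 or 1/108 of the variance, or 3.7% and 0.9%. The rest is condition-specific.

Spiking adds noise, smoothing discards the fastest changes, and trial averaging removes much of the noise while keeping each condition's own time course. None of these makes conditions resemble one another, and interleaving keeps slow drift from lining up with them. Your normalization divides every condition of a unit by the same number, so it downweights weakly modulated units without changing their invariant share. The baselines could look like a large shared signal if retained, but the usual mean-centring removes them.

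The step that deserves thought is demixing, because it searches 120 to 210 dimensions for invariant structure and can concentrate the chance remainder into a few axes. As a rough example, take 150 units of unit variance and ten independent time points. The best such axis would collect about 0.9 units of invariant variance with 27 conditions, or 0.2 with 108. However, it would also carry about one unit of condition-specific variance, since independent fluctuations fill every direction and cannot be left behind by the projection. That makes it only about half or a fifth invariant, with total variance near 1.9 or 1.2. The leading condition-specific axes would reach roughly 3 or 1.9, so chance is unlikely to produce a component that is both dominant and nearly pure.

Your table should show the largest components as overwhelmingly condition-specific, typically with invariant shares of a few percent, and lower with 108 conditions. Each will explain only a small, similar fraction of total variance. A few smaller components may look mixed, especially with 27 conditions, but you should see no large, nearly condition-invariant one.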